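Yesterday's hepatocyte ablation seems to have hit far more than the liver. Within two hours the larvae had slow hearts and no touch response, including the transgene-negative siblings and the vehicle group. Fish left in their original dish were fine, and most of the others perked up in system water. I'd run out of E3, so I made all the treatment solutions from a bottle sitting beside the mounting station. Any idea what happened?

That bottle very likely contained tricaine, perhaps made up in E3 for mounting. Anesthesia explains the slow hearts, lost touch response and recovery in system water, and the affected vehicle group points to the shared medium.

1. Check the label and ask whoever mounts there. To confirm, put a few spare larvae in the liquid and a few in fresh E3. Loss of touch response within minutes, reversing on washout, would largely settle it.
2. Rinse the survivors well and euthanize any that haven't recovered.
3. Remake every solution in fresh E3 or system water, and repeat with new larvae, since prolonged poor circulation could affect the liver.

If the test larvae stay responsive, watch for the full two hours and check pH and conductivity, in case it's a concentrated stock.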